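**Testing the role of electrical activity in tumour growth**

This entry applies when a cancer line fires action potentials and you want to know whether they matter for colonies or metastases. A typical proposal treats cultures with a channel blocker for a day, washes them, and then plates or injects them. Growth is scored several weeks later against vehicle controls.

The wash comes before all the growth being measured. Cells that have adapted to silence can then become overactive, so the intended inhibition may stimulate growth.

1. Keep blocker present throughout colony assays, because testing a requirement for firing needs sustained suppression.
2. In animals, express PSAM4-GlyR in the tumour cells and dose repeatedly with uPSEM817, because systemic tetrodotoxin is too toxic. Verify silencing first, since it depends on the chloride gradient.
3. Run washout separately and follow phospho-CREB over time, because extra growth in that group may reflect rebound activity.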